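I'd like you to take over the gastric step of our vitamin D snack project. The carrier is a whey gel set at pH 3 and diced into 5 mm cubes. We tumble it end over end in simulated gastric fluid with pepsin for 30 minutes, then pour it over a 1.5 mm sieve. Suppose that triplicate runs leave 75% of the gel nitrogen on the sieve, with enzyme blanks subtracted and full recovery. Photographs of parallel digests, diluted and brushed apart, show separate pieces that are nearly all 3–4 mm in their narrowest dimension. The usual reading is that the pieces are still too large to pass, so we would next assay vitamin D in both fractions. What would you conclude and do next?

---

Your reading depends on the nitrogen being held back by the size of individual pieces, so I first asked whether the sieve could be retaining something else. Partly digested whey gel can be sticky, and fine fragments might clump or form a mat that blocks the mesh. You would then get high retention from a gel that had actually disintegrated.

That account predicts many small fragments once the digest is diluted and brushed apart. Your photographs instead show separate pieces whose narrowest dimension is at least twice the opening. They would stay on the sieve whether or not they stuck together. Dilution could swell them somewhat, but it would need to more than double their width to change the interpretation, which seems unlikely for a set gel already soaked in acidic fluid.

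Next I checked whether the sizes fit the nitrogen. A 5 mm cube eroded evenly to 3.5 mm keeps only about a third of its volume, well short of 75%. Could the remainder be hidden fines? Possibly some, but you measured only the narrowest dimension, and a piece measuring 3.5 by 5 by 5 mm keeps 70%. Cubes can also split or shrink by losing water while keeping their protein. The mismatch means you should not calculate erosion from these widths, but it is weak evidence for a mass of fines that the photographs do not show.

Dissolved protein in liquid clinging to the pieces could add a little nitrogen, although it is unlikely to explain most of the retained fraction. Pepsin nitrogen and missing material are already covered by your blanks and full recovery.

I am fairly confident, then, that most of the gel protein remains in pieces too large to pass this sieve after 30 minutes. I would go ahead and assay vitamin D in both fractions as planned, expressing each as a share of the amount loaded. That will tell us whether the vitamin stays with the large pieces or leaves them ahead of the protein.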